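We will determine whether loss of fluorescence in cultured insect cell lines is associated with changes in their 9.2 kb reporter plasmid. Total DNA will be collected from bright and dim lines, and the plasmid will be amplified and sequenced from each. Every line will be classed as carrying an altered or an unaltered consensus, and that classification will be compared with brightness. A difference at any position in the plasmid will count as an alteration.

An unaltered classification requires coverage of the whole plasmid. Outward-facing primers alone cannot supply it, because changes in their binding sites or in the gap between them would be scored as no change.

We will therefore use PrimeSTAR GXL with inward-facing primers at unique, non-overlapping sites, their 5′ ends about 130 bp apart. For circles of 8–11 kb, this yields the short amplicon and a gap-free product comprising the circle plus the overlap. The long band will be purified from 0.7% agarose, sequenced and assembled de novo. Contigs will be merged into one circle so that the overlap isn't scored as a duplication.

Since retention of primer-mismatching variants is not established, both sites will be confirmed independently before any line is called unaltered. The band will not be treated as evidence of circularity, as integrated tandem repeats also produce it.

Both orientations will first be compared on a dilution series. If only outward primers succeed, we will supplement them with a short PCR across their sites and gap. If the inward pair gives the long band, we will use it for all lines.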